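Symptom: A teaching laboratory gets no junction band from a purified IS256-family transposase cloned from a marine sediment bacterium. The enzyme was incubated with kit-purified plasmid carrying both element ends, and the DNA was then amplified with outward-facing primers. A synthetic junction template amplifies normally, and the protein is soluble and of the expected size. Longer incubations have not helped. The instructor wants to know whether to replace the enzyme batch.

Possible cause: Kit-purified plasmid is largely supercoiled, which can hide end-joining activity in a sound enzyme. A fresh batch would then fail in the same way.

Remedy: Restrict the donor at one backbone site before the transposase reaction, keeping both ends and their neighboring sequence. Digesting the finished reaction is no substitute. Repeat the assay on the cleaned linear DNA with less than 1 micromolar protein, and put the same quantity of uncut donor in a second tube. Linearize that sample once it is stopped. Include linear controls lacking protein or lacking one end. A band that needs protein and both ends, and that sequences as a junction, clears the batch.

If the lanes stay empty: Test integration of precleaved end oligonucleotides that contain the complete subterminal binding site. Keep the target supercoiled for this test, because the form that hinders joining can help integration.

Limits: The preference has been seen with one transposase, and its mechanism is untested. The two donor tubes will show whether it applies to yours.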